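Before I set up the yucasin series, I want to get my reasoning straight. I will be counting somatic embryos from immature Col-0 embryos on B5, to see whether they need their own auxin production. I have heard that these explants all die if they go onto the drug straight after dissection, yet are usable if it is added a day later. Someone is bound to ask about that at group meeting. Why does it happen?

What stands out is that a single day changes the outcome with the same compound. So the immediate exposure is probably what kills. That doesn't give me a mechanism, and too high a dose or a toxic stock could also be responsible.

Embryo counts won't help me here, since dead tissue gives zero whatever killed it. I need survival counts, with timing as the only difference between the drug groups. I'll use one batch, one stock and one dose, starting yucasin on day 0 for a third of the explants and on day 1 for another third, after drug-free induction medium. The rest get matched DMSO. Everything moves to fresh plates on day 1, and I'll count survivors at a week and at scoring.

Losing both drug groups would send me to a lower dose or fresh stock. Losing all three would point to handling, medium or solvent, while losing none would make the delay unnecessary. If I lose only the day 0 group, I'll run the series with the preculture.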